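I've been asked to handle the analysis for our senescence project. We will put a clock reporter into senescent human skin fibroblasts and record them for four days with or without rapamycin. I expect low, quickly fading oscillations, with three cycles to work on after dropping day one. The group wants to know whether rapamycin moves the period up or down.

My instinct is to time the peaks and stop, but then I would never see whether the troughs or crossings disagreed. In faint MCF7 reporter rhythms, one treatment can read as significantly shorter or longer depending on the marker. I can't assume fibroblasts do that, but three weak cycles are reason to look.

First I need to know how many wells cycle in each group. I'll remove an exponential trend and use an FFT test at p < 0.05.

Then I'll go back to the raw counts, take off a 24-hour moving average and smooth over 3 hours. Every well gets a damped cosine period plus four mean intervals, from peaks, troughs, rising mean-crossings and falling mean-crossings. Every rapamycin-minus-control difference gets 10,000 label shuffles, a Bonferroni correction and its own row in my table.

If significant rows clash, I'll recheck signs and sizes in rhythmic wells alone. Agreement there would be tentative, and wouldn't prove noise was responsible, since filtering could also remove wells that change shape. If they still clash, I'll tell the group the direction is unresolved and propose another reporter.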